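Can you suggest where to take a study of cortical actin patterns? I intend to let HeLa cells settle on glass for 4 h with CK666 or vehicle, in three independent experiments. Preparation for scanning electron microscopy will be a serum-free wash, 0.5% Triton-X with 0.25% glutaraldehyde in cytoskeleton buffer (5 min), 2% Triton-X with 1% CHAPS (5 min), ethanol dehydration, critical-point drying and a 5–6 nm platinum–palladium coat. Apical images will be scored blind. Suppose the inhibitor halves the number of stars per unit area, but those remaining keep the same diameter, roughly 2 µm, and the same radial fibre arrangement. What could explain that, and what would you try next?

I'll follow a star from the living cortex to the count. During settling, CK666 reduces Arp2/3 branching, leaving actin available for other networks. It may also change spreading, and so my denominator. However, the same stars would have to occupy twice the area to halve their density, and this inhibitor usually reduces spreading.

In the wash, CK666 starts to leave, but brief recovery should shrink the difference. The first detergent step removes membrane and soluble actin while glutaraldehyde crosslinks the filaments. The second removes remaining membrane and anything poorly anchored. Could weakened stars disappear here? Half would have to vanish while the rest stayed intact. With fixation already under way, that seems unlikely, and I would expect damaged intermediates.

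Dehydration and drying can shrink or break fibres, but should affect both groups similarly. The coat thickens filaments by nanometres, too little to hide a 2 µm star. Finally, apical imaging leaves out the basal cortex, so my conclusion applies to the upper surface.

My likeliest explanation is that Arp2/3 controls how often stars form, while filament elongation, capping and crosslinking set their size and shape. Incomplete inhibition would allow fewer centres to start, each maturing normally. Shorter lifetimes or a resistant subpopulation could also fit. Next I would image live cells through CK666 addition and washout, measuring star births, lifetimes and cell area. Fewer births with unchanged lifetimes would support an initiation role, while faster disappearance would indicate maintenance. A dose series and Arp2/3 knockdown would then test whether the survivors depend on residual activity.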